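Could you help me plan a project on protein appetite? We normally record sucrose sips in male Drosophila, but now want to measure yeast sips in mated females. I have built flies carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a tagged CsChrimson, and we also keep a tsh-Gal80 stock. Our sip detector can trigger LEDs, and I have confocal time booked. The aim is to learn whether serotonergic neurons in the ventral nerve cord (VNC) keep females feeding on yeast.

First establish which cells you will activate. Although this intersection is often called VNC-specific, it can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. The SEL cells appear by position to be sugar-responsive ones, so a feeding change could begin in the brain. The evidence is thin and concerns males on sucrose, so you need to check your females directly.

1. Image tagged CsChrimson with serotonin co-staining in brains and cords of the behavioral genotype. Count SEL and PLP cells in several females, and treat them as included until shown otherwise.

2. Run the full Trh driver, the brain-restricted tsh-Gal80 version and your intersection together. The last two may overlap in the brain.

3. Test fed females and females starved for about 24 hours. Deliver two seconds of light on food contact, since VNC serotonin also slows walking and might affect feeding indirectly. Titrate intensity, and include unlit siblings and illuminated genetic controls.

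4. Score sip duration and inter-sip intervals separately. For roughly normal data, calculate Cohen's d, the difference in means divided by the pooled standard deviation. Otherwise calculate Cliff's delta, P(test > control) − P(test < control).

5. Compare effect directions across genotypes and hunger states. Even a reversal between the brain-restricted driver and the intersection leaves the location open, because a handful of brain cells can oppose the larger population.

6. List every labeled group in your claim. If both brain clusters are labeled, any change in yeast sips belongs to the combined VNC, SEL and PLP population, just as longer sucrose sips in starved males would.

To answer your anatomical question, follow up with a selective SEL driver, or remove the residual brain expression and retest. Assign the effect to the VNC only if it survives in females whose brains you have confirmed lack the effector.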